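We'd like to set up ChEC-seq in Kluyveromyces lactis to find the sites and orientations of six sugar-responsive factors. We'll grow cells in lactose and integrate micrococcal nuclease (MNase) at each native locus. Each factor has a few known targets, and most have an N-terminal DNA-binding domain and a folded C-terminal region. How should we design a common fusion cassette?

Design it around the fact that binding alone will give you no signal. Where detection takes a second step, failure at that step looks like failure at the first. In yeast DNA repair assays, for example, mutants can correctly rebuild a nutritional gene yet, for unknown reasons, not grow on the plates used to count them.

Your second step is cleavage, and those folded regions might keep MNase off the DNA, making active factors seem idle. In budding yeast, trimming a linker from 33 residues to eight can eliminate cutting, probably through lost reach, and needn't improve resolution.

Start with about 33 mostly hydrophilic residues, including 3×FLAG, between factor and enzyme. Pursue orientation by tagging the end nearest DNA, plausibly your N-termini. As this default comes from Saccharomyces, check that each fusion cuts known targets more than random regions. Use digestions of about 30 seconds for sites and orientation, and test late, weak-motif peaks independently.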